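Two days after you switch on the death gene hid in a set of fly neurons, about half their material may still be there. By adulthood almost everything has gone. But during development, when you wanted them absent, those remnants were possibly still giving contact cues to their neighbours.

Or take a fly driver, a genetic switch, named after the peptide sNPF. You'd expect it to mark the neurons containing sNPF. It lights up some beautifully and rarely touches the clock neurons, possibly because it captures only some of the gene's controls. In both cases, the population you affect is smaller than the one you name.

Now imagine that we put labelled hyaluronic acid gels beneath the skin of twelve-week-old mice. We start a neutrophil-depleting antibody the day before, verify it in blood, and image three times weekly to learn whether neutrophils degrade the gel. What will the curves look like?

Our blood sample is like the adult fly or the brightly labelled region: it shows where the tool succeeds. Inside the gel, some neutrophils keep arriving. And it is a particular fact about this system that the curves nearly overlap, probably because so few cells can furnish enough oxidant.

You must not conclude that other cells do the work. Disable the phagocyte oxidative burst, using gp91phox-deficient mice, and a gel normally gone in a month lasts for two. So run that comparison with matched controls. Then irradiate, transplant stem cells, and sample the implants. Expect about three weeks of stability, followed by breakdown as neutrophils come back.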